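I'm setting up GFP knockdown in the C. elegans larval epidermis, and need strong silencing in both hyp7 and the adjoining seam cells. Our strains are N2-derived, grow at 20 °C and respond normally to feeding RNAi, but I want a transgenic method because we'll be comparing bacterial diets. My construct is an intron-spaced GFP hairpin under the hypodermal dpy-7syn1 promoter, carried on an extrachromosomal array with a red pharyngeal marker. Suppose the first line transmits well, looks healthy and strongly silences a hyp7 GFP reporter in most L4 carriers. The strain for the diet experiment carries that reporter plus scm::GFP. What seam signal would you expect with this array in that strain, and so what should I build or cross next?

Strong hyp7 silencing tells you that the hairpin is made and processed, and good transmission makes the array practical to cross. Your worms are competent for systemic RNAi, and seam cells touch hyp7, so the easy prediction is that scm::GFP will go dark too and one cross will finish the job.

If you made that cross properly and found bright seam nuclei beside a silent hyp7, what would explain it? Most probably, too little trigger reached them. Seam cells are separate from the syncytium, and dpy-7syn1 is intended to drive expression in hyp7 while sparing the seam. Silencing there would depend largely on RNA export. Feeding RNAi shows that cells can import RNA supplied through the gut, but says little about how much a hairpin-expressing epidermis releases. A hairpin can be diced and work very well locally while providing little mobile RNA, although results on how well such silencing spreads differ between labs.

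That seems likely enough to plan around, particularly as you need strong knockdown. Amplification within hyp7 won't necessarily help, because secondary small RNAs act mainly in the cell that makes them. Nor does fusion solve it, since the seam daughters that join hyp7 gain access to its cytoplasm while the remaining seam cells stay separate.

The other explanations concern me less. Array mosaicism should give variable results, and most of your carriers already silence well, although a red pharynx doesn't guarantee inheritance in every lineage. Growth at 20 °C is unremarkable, and a second reporter is unlikely to exhaust the machinery, assuming it shares the targeted GFP sequence.

I expect seam GFP to remain clearly visible, perhaps somewhat dimmed, while hyp7 is strongly silenced. I would put the same hairpin under a seam driver, such as the srf-3 intronic enhancer with a minimal promoter, make one array containing both constructs, and cross it into the double-reporter strain. Before comparing diets, score seam and hyp7 nuclei separately in L4 carriers against a strain that has never carried the array. I'm only moderately sure that spreading will fall short, but considerably surer that expression in both tissues will give you what you need.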